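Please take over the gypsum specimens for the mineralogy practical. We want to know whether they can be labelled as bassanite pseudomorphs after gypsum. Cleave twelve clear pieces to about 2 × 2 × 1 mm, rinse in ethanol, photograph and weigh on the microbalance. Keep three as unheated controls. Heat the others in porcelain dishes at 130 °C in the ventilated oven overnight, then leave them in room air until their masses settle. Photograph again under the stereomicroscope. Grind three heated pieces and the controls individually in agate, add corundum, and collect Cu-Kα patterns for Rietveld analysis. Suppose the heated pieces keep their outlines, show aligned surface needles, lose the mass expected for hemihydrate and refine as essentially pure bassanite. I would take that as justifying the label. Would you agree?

The label makes two claims, that the pieces are now bassanite and that their shape is inherited from gypsum, so let's see what happens to one piece. It starts at roughly 9 mg, and conversion to hemihydrate removes about 15.7 percent, or roughly 1.5 mg, which is easy to measure on a microbalance. A brief ethanol rinse should neither dissolve nor dehydrate it appreciably.

In a ventilated oven at 130 °C overnight, dehydration may well continue past bassanite to soluble anhydrite. That phase has open channels and readily takes up moisture from ordinary room air, returning to bassanite. We wait for the masses to settle, so we examine the material after that recovery. This would undermine a claim that bassanite was the phase present in the oven, but the label makes no such claim. A pseudomorph can form through an intermediate. Going all the way back to gypsum generally needs liquid water or very damp air, and would show in both the mass and the pattern.

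Next we grind, which could itself drive off water or expose an anhydrous core to moisture. The unheated controls would reveal dehydration of gypsum in the mortar, and the masses were taken on intact pieces. Fully anhydrous material would have lost about 20.9 percent, so weighing separates it from bassanite even though soluble anhydrite has a similar pattern. A mixture of gypsum and anhydrite could mimic the right loss, but gypsum's distinctive reflections would expose it. Corundum lets us check for substantial noncrystalline material. Finally, the needles alone would identify nothing, but the paired photographs establish the inherited outline, and grinding whole pieces samples their interiors as well as their surfaces.

I would agree with the label and go ahead as planned. The six unground heated pieces share their treatment and mass loss with the three analysed, so the identification reasonably extends to them. Given those results, I am confident that the risk of mislabelling is small.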